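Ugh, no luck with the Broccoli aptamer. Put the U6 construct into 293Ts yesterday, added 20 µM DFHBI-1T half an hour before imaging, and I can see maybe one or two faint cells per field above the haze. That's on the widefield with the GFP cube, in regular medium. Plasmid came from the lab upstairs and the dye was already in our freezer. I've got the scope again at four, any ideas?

My best bet is a weak signal buried in background, since Broccoli is much dimmer than GFP and regular medium fluoresces in that channel. For four o'clock, switch to FluoroBrite or HEPES-buffered HBSS with 40 µM DFHBI-1T and 5 mM magnesium sulfate. Give it 30 minutes at 37°C and leave the dye in.

Your GFP cube is fine, but the signal fades rapidly under illumination. Focus in brightfield with a high-NA objective, on glass if possible, wait 30 seconds in the dark, then take one 200 to 500 ms exposure. Compare with untransfected cells plus dye, because those faint cells could just be dying.

Before then, ask upstairs whether the aptamer has a scaffold such as F30 or is a circular Tornado version. Plain linear Broccoli is often barely visible. Borrow some working dye too, and positive cells if they have any. If their dye rescues your cells, replace your stock. If their cells glow with your dye, the problem is your transfection or construct.

If it's still blank, try again at 48 hours, and set up a fresh transfection with a tenth of the DNA as mCherry. Few red cells means poor delivery, while plenty of red without green, using good dye, would send me to Tornado Broccoli.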